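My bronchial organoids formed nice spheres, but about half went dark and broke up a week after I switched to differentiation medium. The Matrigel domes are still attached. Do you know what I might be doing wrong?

My best bet is that the spheres were too large or crowded when you switched, so their centres starved just as they lost the survival support of expansion medium. Attached domes make wholesale gel failure unlikely. These are the causes I would check, in order.

1. Size or crowding is likely if the biggest spheres and those in the dome centres died first, or the medium yellowed between feeds. Seed about half as densely in 20 to 30 µL domes, switch at roughly 50 to 150 µm diameter, and feed 500 µL per well of a 24 well plate every two days.

2. The switch may have been too abrupt, especially if all sizes died and you removed Y-27632 and growth factors together. Use a 1:1 mixture of the two media for two or three days, keeping 5 µM Y-27632 through that transition if you normally use it.

3. The medium may be wrong, particularly if the trouble began with a new batch. Remake it and check the retinoic acid dilution against your protocol, since many airway recipes use only 50 to 100 nM. Use fresh aliquots protected from light, and keep DMSO at or below 0.1%.

4. The cells may have been expanded too long. Late passage basal cells can form good spheres yet fail to differentiate, so thaw an earlier vial, ideally passage 1 to 3.

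Look at where the dead spheres sit today, then split your next batch between your current method, half density, a gradual switch and fresh medium, with two or three domes each. Photograph the same fields at every feed. If all conditions fail, try early cells from another donor in a commercial airway organoid differentiation medium.

Keep feeding the survivors, as cilia often take two to four weeks to appear. A dark centre inside a smooth, intact wall can simply be mucus and shed cells, whereas a ragged, granular outline usually means death.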